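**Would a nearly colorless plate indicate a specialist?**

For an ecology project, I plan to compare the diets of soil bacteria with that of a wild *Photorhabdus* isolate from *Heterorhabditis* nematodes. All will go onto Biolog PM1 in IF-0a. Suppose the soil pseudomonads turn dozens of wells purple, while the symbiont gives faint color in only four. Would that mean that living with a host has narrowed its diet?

That result could come from the fluid alone. *Photorhabdus* strains such as TT01 respire poorly in IF-0a, yet respire on many carbon sources in supplemented, modified M9. Purple pseudomonad plates would not show that IF-0a suits your symbiont.

Since yours is a different strain, check it directly. The M9 base is 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8. Put this and IF-0a on a plain plate at 28°C with equal cell densities, 1× Dye A, 0.05% w/v Casamino Acids and 20 mM mannose. Mannose-free blanks will show how much color the amino acids cause. If only M9 rises above its blank, the base fluid is limiting your assay.

Your first remedy for weak PM1 plates is the whole M9 mix without mannose, with Casamino Acids piloted from 0.05%. Keep any wells that repeatably beat the control as positives, leave the thriving pseudomonads in IF-0a, and judge the symbiont's diet after the rerun.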